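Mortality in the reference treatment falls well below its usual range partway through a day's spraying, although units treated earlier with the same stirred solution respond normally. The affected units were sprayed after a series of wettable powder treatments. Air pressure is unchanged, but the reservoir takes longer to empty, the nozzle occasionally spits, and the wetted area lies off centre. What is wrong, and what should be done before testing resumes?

The nozzle is almost certainly partly blocked with wettable powder residue. That would slow the flow, cause spitting and skew the pattern at unchanged air pressure, so the later units received too little spray. The normal response earlier argues against a fault in the solution or the test organisms.

Release the pressure, remove the nozzle and soak it in warm water with detergent, sonicating if the parts allow. Use a soft brush, since wire can damage the orifice. Flush the reservoir, feed tube and any strainer, rinse well, then inspect the seals, reassemble and centre the nozzle. If spitting persists, look for an air leak on the liquid feed, then try a new tip.

Before resuming, spray water onto weighed plates at the centre and edges of the target area. Emptying time should be back to normal, with an even deposit within your tolerance, typically 10% of target, on three consecutive runs.

Treat everything sprayed since the last good deposit check as suspect, including the powder treatments, whose toxicity may be understated. Repeat those with fresh units, controls and the reference. In future, keep powders stirred, spray them last where possible and flush immediately afterwards. Timing each discharge will give early warning of the next blockage.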